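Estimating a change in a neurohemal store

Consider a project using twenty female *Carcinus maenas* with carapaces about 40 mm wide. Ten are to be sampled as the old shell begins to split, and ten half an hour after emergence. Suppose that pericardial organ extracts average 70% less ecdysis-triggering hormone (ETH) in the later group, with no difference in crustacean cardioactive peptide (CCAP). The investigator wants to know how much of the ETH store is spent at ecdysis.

The natural first move is to report 70% depletion, citing CCAP as evidence of equal recovery. That reasoning requires the two peptides to have similar distributions, and they do not. CCAP is widespread, whereas ETH is found chiefly on the anterior and posterior bars adjoining the branchiocardiac veins. Incomplete dissection can sharply reduce ETH yield, with loss of these bars the leading explanation. A true fall in the store at ecdysis remains unproven.

The deciding evidence is the condition of each organ before extraction. Record whether it is entire, with its ETH-rich regions attached, and exclude damaged specimens without consulting their hormone values.

To assess CCAP as a control, use three to five intermolt animals. Assay one intact organ from each, and divide the opposite organ into the portions adjoining the veins and the residue. Confirm that the portions sum to the intact value, then see whether the residue lacks CCAP to the same degree as ETH.

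The 70% figure describes depletion only if both groups had demonstrably complete organs. Without that evidence, the investigator should give the two mean yields and no depletion percentage.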